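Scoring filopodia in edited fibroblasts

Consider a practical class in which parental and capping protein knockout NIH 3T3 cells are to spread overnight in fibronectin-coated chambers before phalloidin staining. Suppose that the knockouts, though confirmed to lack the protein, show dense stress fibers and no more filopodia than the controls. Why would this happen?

Fibronectin conceals the phenotype. These knockouts build excess stress fibers and focal adhesions on it, yet form many filopodia on bare glass or poly-L-lysine. The reason is unsettled: spreading may tighten the membrane until filopodia cannot push out, or fibers and adhesions may use up the necessary actin and assembly factors.

In either case, prepare additional chambers with one of those weakly adhesive surfaces. Use the same serum and overnight incubation, and wash and fix gently to retain the cells. Judge the knockout against the parental line on each surface separately.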